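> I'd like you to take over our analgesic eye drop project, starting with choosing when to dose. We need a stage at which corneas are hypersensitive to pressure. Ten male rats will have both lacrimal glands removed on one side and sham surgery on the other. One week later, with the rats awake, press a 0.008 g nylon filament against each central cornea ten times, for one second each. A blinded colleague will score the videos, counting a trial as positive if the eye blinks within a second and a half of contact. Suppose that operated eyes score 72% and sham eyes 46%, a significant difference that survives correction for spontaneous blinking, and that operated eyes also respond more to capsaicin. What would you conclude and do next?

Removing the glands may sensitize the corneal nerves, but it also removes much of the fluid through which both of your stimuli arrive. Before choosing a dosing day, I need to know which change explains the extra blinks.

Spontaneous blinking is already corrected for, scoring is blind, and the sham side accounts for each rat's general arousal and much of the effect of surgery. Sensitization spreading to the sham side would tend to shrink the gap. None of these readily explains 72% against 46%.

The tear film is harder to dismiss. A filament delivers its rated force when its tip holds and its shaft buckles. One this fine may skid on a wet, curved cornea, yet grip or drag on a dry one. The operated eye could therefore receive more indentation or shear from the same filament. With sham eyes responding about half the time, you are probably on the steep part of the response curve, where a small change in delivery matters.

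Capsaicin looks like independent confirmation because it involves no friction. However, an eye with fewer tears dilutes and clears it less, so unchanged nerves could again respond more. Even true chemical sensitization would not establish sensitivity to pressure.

If the tip can grip a dry cornea, what happens when it comes away? The press lasts one second, but blinks count for a second and a half. Every trial therefore includes withdrawal and the half second after it, which is ample time for a reflex blink. An eye that ignores the pressure and blinks at release gets the same score as one that blinks under load. Correcting for spontaneous blinking would not remove those responses, because the filament evokes them.

This could even reverse the reading. If nearly all the sham blinks came during the press, while half the operated eyes' positive trials were release only, pressure responses would be about 46% and 36%. The totals cannot tell me whether that happened.

I would conclude that pressure hypersensitivity has not been shown, and hold off dosing. Your blinded colleague should mark contact and lift-off in the existing videos, then score blinks beginning between those frames separately from blinks beginning in the next half second. The same footage can show whether the filament holds and bends alike on both sides, which addresses skidding.

I would choose week one only if operated eyes exceed sham during comparable presses. If the excess lies at release, I would test later stages, such as four and eight weeks, with the scores kept apart.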